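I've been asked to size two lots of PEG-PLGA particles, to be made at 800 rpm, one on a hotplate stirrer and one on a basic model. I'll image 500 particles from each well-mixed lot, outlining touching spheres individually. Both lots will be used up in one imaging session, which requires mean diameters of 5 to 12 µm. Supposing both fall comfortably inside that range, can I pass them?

Clumps counted as large particles would be the usual worry, but outlining each sphere deals with that.

What catches my eye is that each lot comes from a different machine. Measuring more of one machine's output narrows my interval without telling me anything about another machine. Stirrer models at equal rpm can give diameters about a third apart, probably through unequal agitation, and neither tight replicates nor a speed estimate excludes that.

To mislead me, though, the offset needs a claim that reaches beyond the measured material, such as blaming a difference on formulation or predicting another batch. I'm making no such claim. These very lots are the ones to be used, and whatever the stirrers do to them will already be in my measurements.

I'll size them as planned, with no extra batches, and pass both if their means and intervals lie within the range.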